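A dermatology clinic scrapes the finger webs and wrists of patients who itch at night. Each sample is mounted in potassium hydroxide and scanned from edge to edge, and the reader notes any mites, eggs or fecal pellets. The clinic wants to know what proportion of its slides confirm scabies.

Consider what reaches the slide. Blades cut mites and hatching splits eggs, so some scrapings hold only pieces. Positive slides therefore equal those with mites, eggs or pellets plus those with fragments alone. The checklist can drop that second term, however thorough the scan.

Define and separately record mite fragments (detached mouthparts, body pieces, legs) and eggshell fragments (split shells, halves, slivers, scraps), getting doubtful pieces reread. Divide slides with any accepted finding by slides examined. Limited evidence puts the loss at up to a third of positives, so calculate with and without fragments.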